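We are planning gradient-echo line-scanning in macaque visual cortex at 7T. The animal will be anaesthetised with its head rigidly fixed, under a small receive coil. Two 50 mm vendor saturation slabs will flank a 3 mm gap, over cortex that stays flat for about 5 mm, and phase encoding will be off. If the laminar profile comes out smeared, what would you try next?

Head motion is the usual suspect, but anaesthesia and rigid fixation make it unlikely.

What catches my eye is that the regions being erased dwarf the one being kept. A pulse's transition zone grows with the thickness it selects, and can exceed the opening beside it. Here, half-suppressed cortex curving away from your patch would be summed at the wrong depths, hiding differences between layers.

In human scanning, vendor slabs can far overshoot their nominal gap: +4 mm gives 7–9 mm on some systems, and others require overlap to do as well. With your thinner slabs this is only a suspicion, which phase-encoded images at functional timing should settle. Take an unsaturated reference, then shrink the gap from +3 or +4 mm, measuring the width each time. Narrowing eats into the line's own signal, so overlap only while enough remains. If that leaves you above 5 mm, try thin, sharp inner bands plus thick outer ones. They reach about 4 mm in humans, but measure their profile in your animal.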